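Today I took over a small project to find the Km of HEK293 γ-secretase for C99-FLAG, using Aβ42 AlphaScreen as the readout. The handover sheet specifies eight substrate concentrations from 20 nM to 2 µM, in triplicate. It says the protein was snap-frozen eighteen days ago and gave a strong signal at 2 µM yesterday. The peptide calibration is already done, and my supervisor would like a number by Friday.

Eighteen days in the freezer is the detail that matters, together with the fact that only the top concentration was tested. C99 kept at −80°C for over a week may perform well at saturation and still give wandering points, a lag or sudden jumps near the bottom of a titration. Yesterday's signal therefore does not vouch for my 20 nM wells.

Nor does the calibration. The probable cause is reaction-derived Aβ aggregating, perhaps with C99, and drawing donor and acceptor beads together. Synthetic peptide fails to show this.

My time before Friday is best spent making new C99-FLAG. I will preincubate the solubilized membranes while the column runs, then neutralize and quantify the eluate and begin the reactions immediately.

I will also reserve enough of the lowest reactions for a twofold dilution series, read against standards with equivalent C99. Within the linear range, each step should halve the calculated Aβ42. If that holds, I can fit an apparent Km. If it holds nowhere, I need another fresh preparation.

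The evidence against freezing is one group's qualitative experience, so I will keep the old tubes and give them the same dilution test before trusting them.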